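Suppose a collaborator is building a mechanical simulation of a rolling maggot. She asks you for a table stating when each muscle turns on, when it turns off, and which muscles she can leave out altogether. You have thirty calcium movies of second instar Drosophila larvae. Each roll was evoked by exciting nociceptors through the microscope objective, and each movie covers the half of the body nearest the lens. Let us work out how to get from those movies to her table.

The usual approach is to pool everything and drop the muscles that stay dark, but that assumes you have watched the whole cycle. Muscles shorten as they enter the C-bend and relax as they emerge, and your section shows only one of those events. Because larvae roll toward nociceptive input, about four fifths of your movies will show contraction. Her model could lose muscles that work elsewhere in the cycle. Transverse muscles, for instance, can look silent during contraction yet may brighten near the stretched side.

So begin with the trigger. Your existing one suits recruitment timing. To fill in relaxation, either collect about six rolls for each recording you need, or activate the downstream Goro neurons, which can give both views. Film at about 60 frames per second, since a turn lasts roughly a second and a half.

Next, label every roll twice, once for direction and once for visible phase. Balanced directions do not guarantee balanced phases. Report the counts before exclusions, and analyze the two views separately.

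Count a muscle as active only if it brightens and shortens. Track a few recognizable muscles to confirm that ΔF/F rises toward the bend. Then align the rolls using phase = (t − t0)/T. Here t0 is when the ventral midline of a middle segment is centered, and T is the time until it is centered again.

Take onsets only from contracting views. When a muscle blurs into the bend, do not enter an off time. Label dark muscles as undetected in that phase, and ask her to keep them for now.

Finally, check that homologous muscles activate almost together across segments, that recruitment runs ventral to dorsal on one side and the reverse on the other, and that opposite directions mirror each other.

Count your own ratio, too, because the evidence is narrow. Stronger light on the nearer nociceptors remains a hypothesis, which you could test by stimulating from the opposite side, provided the imaging laser does not dominate activation.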